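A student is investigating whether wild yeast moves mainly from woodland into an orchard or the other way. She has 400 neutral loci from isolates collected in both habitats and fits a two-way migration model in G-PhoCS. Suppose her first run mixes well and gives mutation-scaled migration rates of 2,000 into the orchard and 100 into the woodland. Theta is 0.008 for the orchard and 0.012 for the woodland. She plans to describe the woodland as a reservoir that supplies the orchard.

**Question 1. How many effective migrants do these values imply, and do they establish a reservoir?**

Use Nm(A to B) = M(A to B) × θ(B) / 4, where B receives the migrants. This gives 4 per generation into the orchard and 0.3 into the woodland.

They do not establish one. When either value exceeds about 1, both become suspect, because identical data can yield different amounts and even opposite directions in separate runs. Nearly panmictic populations probably preserve too little information to distinguish competing histories. A chain can mix well around just one of them, and no established correction factor repairs the result.

**Question 2. What must she do before claiming a direction?**

She should run a minimum of three independent chains with different seeds, convert each using its own M and θ, and compare sizes and directions. Chains that conflict must stay separate.

She should then simulate sequences matching her population sizes, divergence time and sampling, with both one-way and symmetric migration at Nm values such as 0.01, 0.1, 1, 2 and 10. Each dataset needs replicate analyses under her actual settings. She is checking that true directions come back and that symmetric cases do not acquire a false asymmetry. The threshold has been examined under only a narrow range of conditions, so this also shows how well it applies to her yeast.

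**Question 3. What belongs in her report?**

Every run's estimates should appear. If she needs a single figure for the pair, she may use the highest Nm, labelled as a maximum because it leans upward. She should add independent evidence of extensive exchange, such as near-zero FST or ancestry tracts.

Without support from both replicates and simulations, her conclusion should read: "Estimated exchange between habitats exceeded one effective migrant per generation, enough to limit neutral divergence. Estimates at this level can be unstable, so we draw no conclusion about the exact rate or which habitat is the source."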